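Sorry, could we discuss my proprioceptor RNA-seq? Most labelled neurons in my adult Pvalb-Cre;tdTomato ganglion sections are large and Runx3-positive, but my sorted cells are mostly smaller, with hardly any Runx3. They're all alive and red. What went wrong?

You are most likely losing the large proprioceptors during preparation or sorting, leaving smaller Pvalb-lineage neurons, such as touch receptors. Viability only describes the survivors, and tdTomato also records past Cre activity.

To locate the loss, photograph and measure red cells after dissociation, after filtering and cleanup, and after sorting. Stain an aliquot for Runx3 too.

If large cells are missing at the start, digest more thoroughly with papain followed by collagenase and dispase, then triturate gently with wide, fire-polished pipettes. If they disappear during cleanup, use a 100 micron strainer and inspect the discarded fractions. If they vanish at the sorter, use a 130 micron or larger nozzle at low pressure and resuspend often, since they settle quickly. Backgate all red events in your existing files today, because large neurons can sit off scale or fail singlet gates. Also check that the small cells are neurons, rather than glia carrying red debris.

If recovery stays poor, handpick 50 to 100 large red neurons per mouse for low-input libraries, or sort nuclei using a nuclear reporter. I would hold off sequencing the current samples as proprioceptors.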